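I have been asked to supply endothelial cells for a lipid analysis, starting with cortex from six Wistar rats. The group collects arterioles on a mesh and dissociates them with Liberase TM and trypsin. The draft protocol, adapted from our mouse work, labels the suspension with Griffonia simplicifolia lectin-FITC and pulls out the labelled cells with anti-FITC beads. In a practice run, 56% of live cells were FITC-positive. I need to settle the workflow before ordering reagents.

That capture would probably give me smooth muscle. The lectin marks endothelium in mouse brain, but in rat brain arterioles digested this way it labels vascular smooth muscle and leaves CD31-positive endothelium unstained. A positive fraction around 55–60% fits that pattern, and the cells I want would wash through the column.

The evidence is thin and other labs' results are mixed, so everything hangs on a co-stain of our own material.

1. I will remove meninges and myelin, pass gently digested cortex through a 10 µm mesh, and dissociate the retained arterioles. The filtrate, with its capillary pericytes and parenchymal cells, stays separate.
2. I will stain a pilot aliquot with lectin-FITC and anti-CD31-PE, expecting two single-positive populations. If many cells carry both labels, lectin alone cannot identify smooth muscle here.
3. I will add anti-CD11b in a third colour to exclude microglia and perivascular macrophages.
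4. I will count endothelium by CD31. The smooth muscle percentage is 100 times the number of lectin-positive, CD31-negative, CD11b-negative cells divided by all live single cells.
5. For the lipid analysis, I will sort CD31-positive, CD11b-negative cells. To get the lectin fraction for an identity check, I will label another portion with PE antibodies against CD31 and CD11b, deplete with anti-PE beads, then capture with anti-FITC beads. That PE fraction includes myeloid cells, so it cannot serve as pure endothelium.
6. I will compare the lectin fraction with whole cortex and the PE fraction by quantitative RT-PCR. Acta2 and Myh11 should be enriched, and endothelial, myeloid, glial and neuronal markers depleted.

Meanwhile, the practice result goes down as "Lectin-positive cells, presumptive vascular smooth muscle (%)". I should budget for about half as many endothelial cells as it implied, or fewer, and repeat the co-stain if we switch lectin, enzymes or disease model.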